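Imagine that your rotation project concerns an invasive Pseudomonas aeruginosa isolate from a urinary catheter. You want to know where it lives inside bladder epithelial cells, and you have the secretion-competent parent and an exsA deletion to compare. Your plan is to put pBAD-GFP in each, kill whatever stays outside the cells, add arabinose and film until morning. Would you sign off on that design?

Look at the arabinose going onto a secretion-competent strain carrying pBAD-GFP. In PAO1, that pairing lowers type III secretion in broth, and you see fewer bacteria spreading through corneal cell cytoplasm than with a secretion-promoter GFP reporter. The exsA mutant just sits in vacuoles. With your isolate and bladder cells, a blunted contrast is something to watch for.

So test it. Take the parent with no plasmid, with the reporter and with pBAD-GFP, each plus and minus arabinose. Give them five hours at 37°C in tryptic soy broth with 100 mM monosodium glutamate, 1% glycerol and 2 mM EGTA. Compare supernatants on a gel, normalized to culture density. Then score spread in matching infections, using the same GFP-independent inside-outside stain throughout.

If induction preserves both secretion and spread, you can share the inducible label. If either falls, the parent needs the reporter, and your claims cover only bacteria expressing the system. Until you have that answer, give the parent the reporter and induce just the deletion, which cannot light the reporter up.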